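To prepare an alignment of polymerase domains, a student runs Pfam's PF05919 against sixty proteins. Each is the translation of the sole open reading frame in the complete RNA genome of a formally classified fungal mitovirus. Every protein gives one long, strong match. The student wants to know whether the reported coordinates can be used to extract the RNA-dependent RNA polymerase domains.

A profile scores resemblance to its training sequences. Because PF05919's have included reverse transcriptase relatives, a strong match can arise from either a viral polymerase or a reverse transcriptase. Among cellular proteins both are possible, and separate profiles are needed to decide between them.

These inputs, however, are the sole proteins of established mitoviruses, which encode no reverse transcriptase. Only the viral polymerase explanation remains, so the ordinary reading holds. Extract each domain using HMMER's envelope coordinates, align the segments, and check that the conserved catalytic motifs are included.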